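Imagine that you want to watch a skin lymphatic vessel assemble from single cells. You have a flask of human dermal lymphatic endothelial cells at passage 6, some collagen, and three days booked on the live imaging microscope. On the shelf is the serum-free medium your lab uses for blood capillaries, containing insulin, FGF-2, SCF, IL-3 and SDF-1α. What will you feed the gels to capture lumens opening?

Use that bottle alone and you will mostly film cords that seem to break up. So put four drugs into the very first feed to oppose regression: forskolin, SB239063 and tubacin at 10 µM each, and IBMX at 100 µM. Renew factors and drugs at 48 hours. Between 48 and 72 hours, you should see hollow, branching networks, with no VEGF-C or phorbol ester needed. Now, this rests largely on one laboratory's imaging, so film a drug-free gel alongside, and confirm the lumens in confocal cross-sections.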